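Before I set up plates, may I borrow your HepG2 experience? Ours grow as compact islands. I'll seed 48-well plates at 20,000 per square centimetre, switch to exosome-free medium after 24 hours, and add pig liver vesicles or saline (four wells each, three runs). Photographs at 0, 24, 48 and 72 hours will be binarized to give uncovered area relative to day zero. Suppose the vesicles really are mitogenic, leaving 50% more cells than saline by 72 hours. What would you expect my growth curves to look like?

I'll start with how much room the cells have. At 20,000 per square centimetre and roughly 200 to 400 square micrometres each, I get around 5 to 10% coverage at the first photograph. With a doubling time of about one and a half to two days, saline wells might reach 20 to 35% by 72 hours. Even with 50% more cells there is plenty of bare plastic, so confluence shouldn't hide the effect.

My other question is whether the extra cells would occupy extra area, since HepG2 can pack tightly and pile up. To erase the difference, though, treated islands would have to hold half as many cells again on the same footprint. These will be young, small islands with free edges, and they do expand outward as they divide. Some packing is likely, but it happens in saline too, and nothing here suggests the vesicles would greatly increase it. I'd expect it to narrow the gap somewhat without closing it.

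So I expect both curves of relative uncovered area to start at 1 and fall, with the vesicle curve falling faster. They should be close at 24 hours, separating by 48 and furthest apart at 72, at very roughly 0.8 for saline and 0.7 for vesicles. That gap looks modest because most of each well is still empty. Replotted as covered area, the treated wells should be perhaps 30 to 50% ahead. I'd set up the plates as planned, reporting the result as coverage rather than an exact cell count.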